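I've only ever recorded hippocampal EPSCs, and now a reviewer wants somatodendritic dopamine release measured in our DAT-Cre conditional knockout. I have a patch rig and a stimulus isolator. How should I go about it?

Record the D2 receptor IPSC in midbrain dopamine neurons. Locally released dopamine opens GIRK channels, producing a slow outward current that your rig can already measure.

Cut 220 µm horizontal slices and record at 32 to 34 °C. Start in the substantia nigra compacta beside the medial terminal nucleus, where dopamine cells are large, fire at 1 to 5 Hz and have a prominent Ih. Fill 2 to 3 MΩ pipettes with (in mM) 115 potassium methylsulfate, 20 NaCl, 1.5 MgCl2, 10 HEPES, 10 BAPTA, 2 ATP and 0.3 GTP. Avoid cesium and QX-314, which block GIRK channels.

Hold at -60 mV in 10 µM NBQX, 50 µM D-AP5, 100 µM picrotoxin and 300 nM CGP55845. Place a saline-filled stimulating pipette 50 to 100 µm away and deliver five 0.5 ms pulses at 40 Hz once a minute. Expect roughly 10 to 100 pA, peaking within half a second and lasting one to two seconds. Practice on wild types until you can reliably evoke it and abolish it with 1 µM sulpiride. If nothing appears, move the electrode before raising the current.

Working blind, collect input-output curves over roughly 20 to 300 µA. A reasonable starting plan is three cells from each of six mice per genotype, analyzed with cells nested within mice. Include Cre-positive controls, because DAT-Cre knock-ins can reduce transporter expression and slow clearance. Finish with 10 µM quinpirole, using a fresh slice for each cell because it washes out poorly. A smaller IPSC with an intact quinpirole current supports reduced release, whereas a drop in both suggests a receptor or channel contribution.

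If the knockout leaves only a small IPSC, much of it may come from spared norepinephrine axons, normally a minor source of D2 current. To check, suppress them in both genotypes with the alpha-2 agonist UK14,304, then confirm reversal with idazoxan (each 1 µM for eight minutes, before quinpirole). Compare the UK14,304-resistant amplitudes alongside the totals.

If your knockout does disrupt D2 signaling, image virally expressed dLight or GRAB-DA instead, allowing about three weeks for expression. These sensors may also detect norepinephrine. Voltammetry avoids the surgery, but midbrain signals are small and can be contaminated by serotonin.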